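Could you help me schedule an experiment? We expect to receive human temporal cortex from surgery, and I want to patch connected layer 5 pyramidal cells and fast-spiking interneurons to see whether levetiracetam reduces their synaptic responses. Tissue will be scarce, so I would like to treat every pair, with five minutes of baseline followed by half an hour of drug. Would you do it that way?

In rat somatosensory slices, responses in patched layer 5A pyramidal to fast-spiking pairs nearly double over 20–30 minutes untreated, because the pyramidal cell releases more transmitter. Your human synapses might differ, but a similar rise could mask levetiracetam's effect.

Reserve about five pairs for 50 minutes of drug-free stimulation, starting at presynaptic break-in, and compare their first and last ten minutes. If they hold steady, keep your schedule. If they strengthen, measure initial properties early, add levetiracetam only after a flat plateau, and compare with controls recorded and stimulated equally long.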